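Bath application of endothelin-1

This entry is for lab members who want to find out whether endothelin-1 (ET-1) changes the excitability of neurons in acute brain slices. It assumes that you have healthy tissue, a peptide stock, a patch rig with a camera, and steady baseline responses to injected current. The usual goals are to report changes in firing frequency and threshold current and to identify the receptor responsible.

A quick experiment at 10–100 nM would report that ET-1 shuts neurons down, when the recording itself may have failed. Vessels in a slice still contract, and from 1 nM upward ET-1 narrows them, recordings deteriorate and action potentials are lost. Steps 2 and 3 matter most.

1. Prepare a 100 nM intermediate by serial dilution. Add 25, 50 or 100 µL per 50 mL of bath solution for 50, 100 or 200 pM. The intermediate keeps volumes large enough to pipette accurately.

2. Photograph a large vessel close to the recording site before and during exposure. Narrowing or tissue movement means the dose must come down. Take a fresh slice for every dose so that earlier exposure cannot carry over.

3. Adopt the highest dose that leaves vessels unaltered and series resistance within 15% of baseline for 30 minutes. This should be around 200 pM. Never enter the constricting range for a bigger response, because the extra inhibition may be artifact.

4. Deliver 500 ms steps from 0 to 500 pA, and measure firing frequency and threshold current. Run time-matched vehicle recordings to account for drift. Cells should still spike when driven hard enough.

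5. Test receptors at this same dose, using knockdown or antagonists such as 2 nM BQ-788 for ETB and 1 nM BQ-123 for ETA. Include antagonist-only recordings, since ETB blockade can itself increase firing.

6. Repeat any nanomolar silencing at 200 pM or less before interpreting it. Ordinary controls cannot validate it, as vehicle causes no constriction and antagonists also block vascular receptors.

7. Recheck the limit in each new preparation. It rests on few cells and qualitative vessel observations, the interval from 200 pM to 1 nM is uncharacterized, and cell death at high doses is unconfirmed. ETB-dependent inhibition in amygdala may not carry over to other regions.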